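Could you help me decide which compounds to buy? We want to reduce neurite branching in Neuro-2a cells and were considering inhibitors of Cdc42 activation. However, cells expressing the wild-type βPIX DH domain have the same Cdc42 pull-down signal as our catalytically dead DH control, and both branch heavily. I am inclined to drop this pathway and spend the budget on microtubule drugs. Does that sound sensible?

DH domains are also where myosin II binds and inhibits Dbl-family exchange factors. Your dead fragment may displace the endogenous ones, so equal signals could mean Cdc42 is activated in both cultures. Before ordering, repeat with tag-only cells and matched fragment expression. Divide pulled-down by total Cdc42, then normalize to tag alone. If both fragments raise it, keep the pathway under consideration. Labs disagree on this effect, so test displacement yourself: precipitate endogenous βPIX with an antibody binding outside DH, and look for less myosin IIB per unit of βPIX.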